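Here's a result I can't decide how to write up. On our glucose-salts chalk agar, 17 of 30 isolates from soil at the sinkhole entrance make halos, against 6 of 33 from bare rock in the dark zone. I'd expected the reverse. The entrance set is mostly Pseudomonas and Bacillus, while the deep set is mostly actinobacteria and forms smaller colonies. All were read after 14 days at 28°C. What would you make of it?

I'd write it up as a difference in halo formation on this medium, without concluding that the entrance community dissolves more rock. The contrast is clear (57% against 18%, Fisher's exact p below 0.01), but habitat is confounded with taxonomy and growth rate, and the assay favours the entrance set.

- Glucose is probably the main bias. Many Pseudomonas and Bacillus turn it rapidly into acid, whereas on minimal agar it can suppress clearing by cave Streptomyces and hide most dissolvers. Other actinobacteria may not respond the same way.
- Fourteen days is short for slow actinobacteria, and 28°C is probably well above their usual temperature.
- Halos need diffusing acid, so they miss attack confined to the contact surface.

I'd retest both sets on the same base with usual and no glucose, adding one-tenth and one-hundredth if space allows, at 28°C and cave temperature, reading weekly for six weeks. Record colony and halo diameters, and scrape off colonies to look underneath, which you can also do on the existing plates. If deep isolates turn positive on lean plates, that dependence on nutrients becomes your main finding. If they stay negative, check a few for calcium release and etching on rock chips against sterile controls before accepting the difference.

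If you must write now, say that "entrance isolates more often formed halos on glucose-salts chalk agar after 14 days at 28°C", and give results by genus and sample, since isolates from one sample aren't independent.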